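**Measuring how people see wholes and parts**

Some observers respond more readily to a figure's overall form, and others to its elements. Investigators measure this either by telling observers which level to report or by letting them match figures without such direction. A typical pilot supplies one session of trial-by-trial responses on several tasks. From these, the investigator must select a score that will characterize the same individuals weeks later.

Most people first select the highest split-half correlation, but this can invert the retest ranking. Retest approximately equals within-session reliability multiplied by the stability of error-free scores, and stability depends heavily on the task. Forecast from design instead. Allow 0.3-0.4 for directed reaction-time bias, however consistent it looks, and 0.6-0.7 for undirected matching. Prefer matching even when a brief version has a weak split-half, which remains too imprecise after correction to set an upper limit. Support for matching reaction times is limited, so confirm the choice with a second session.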